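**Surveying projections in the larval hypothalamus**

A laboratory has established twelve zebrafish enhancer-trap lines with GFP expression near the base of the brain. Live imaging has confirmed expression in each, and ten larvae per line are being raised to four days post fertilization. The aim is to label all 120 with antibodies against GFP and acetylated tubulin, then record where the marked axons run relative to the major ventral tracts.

The customary first choice is paraformaldehyde fixation followed by removal of the overlying eyes, jaw and gills with forceps. This works, but would occupy about ten hours.

A different fixative removes the need for dissection. Anesthetized larvae are fixed for several hours at room temperature in 2% trichloroacetic acid (TCA) in PBST, which is phosphate-buffered saline (PBS) with 1% Triton X-100. Unlike paraformaldehyde, TCA forms no cross-links, probably leaving connective tissue more digestible. After several PBST washes, each line is rocked in 1 mg/mL collagenase in PBS for 10–20 minutes. The enzyme is washed out with PBST at the first sign of disintegration, and no later than 20 minutes. Gentle swirling in a dish of PBST then frees whole brains for blocking and staining.

GFP and acetylated tubulin label well, but bright-field morphology becomes indistinct, and other antibodies require paraformaldehyde-fixed controls. Because the supporting evidence is qualitative, a small trial batch should first confirm that the hypothalamus stays attached and its tracts remain continuous.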